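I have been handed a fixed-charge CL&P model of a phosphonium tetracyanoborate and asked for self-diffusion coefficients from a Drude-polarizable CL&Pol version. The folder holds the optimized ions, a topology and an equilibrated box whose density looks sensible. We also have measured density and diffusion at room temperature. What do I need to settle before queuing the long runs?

The anion charges matter most. These came from CHELPG, and I am tempted to keep them, but good fixed-charge behavior does not validate them for polarizable use. With Drudes added, they can make tetracyanoborate aggregate and slow both ions roughly four- to sevenfold. Perhaps the fit poorly constrains the buried boron and carbons, though that is unproven.

So I will load the anion wavefunction into Multiwfn and take atomic dipole moment corrected Hirshfeld (ADCH) charges. I will average equivalent atoms and enforce q_B + 4q_C + 4q_N = −1, with no charge scaling. These go into the topology first, so that each core and its Drude sum to the ADCH value.

I must also scale only the cation–anion Lennard-Jones well depths, and read the pair coefficients to be sure. Scaling like-ion pairs too would leave the liquid underdense and far too mobile.

Support for this is narrow, covering phosphonium salts at 298 K. Before production, I will check both measured properties and see whether close anion–anion contacts have grown relative to the old box.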